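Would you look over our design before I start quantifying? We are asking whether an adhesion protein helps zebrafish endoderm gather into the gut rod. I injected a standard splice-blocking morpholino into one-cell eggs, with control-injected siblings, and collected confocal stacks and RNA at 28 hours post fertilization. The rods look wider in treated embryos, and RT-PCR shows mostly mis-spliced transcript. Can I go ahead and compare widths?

Such images come from embryos whose cells inherited the oligo during cleavage, so the forming gut received it too. The effect fades over several days, which is why work on mid-intestinal enterocytes at 6–8 days calls for morpholino in the water. You sampled at 28 hours, while injection is still effective, as your splicing result confirms. Go ahead. Measure widths blind at a fixed somite level, compare stage-matched siblings within each clutch, and confirm specificity with an independent oligo or a mutant.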